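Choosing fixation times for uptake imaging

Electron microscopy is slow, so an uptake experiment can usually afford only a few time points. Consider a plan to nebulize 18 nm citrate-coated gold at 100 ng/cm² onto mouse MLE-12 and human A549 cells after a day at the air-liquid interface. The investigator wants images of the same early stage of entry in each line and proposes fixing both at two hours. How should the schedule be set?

These lines can sit under very different depths of liquid, about 70 µm for MLE-12 and under 10 µm for A549. Equal doses thus start at unequal concentrations and distances. MLE-12 passes much less gold by two hours, most likely for this reason, so sparse particles in its images need not mean slow uptake.

Pipette about ten spare inserts per line, converting each µL/cm² to 10 µm. If depths differ, compare two-hour transport in A549 with and without a matching top-up. If the top-up delays transport, pilot later MLE-12 fixation times before committing to a schedule.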